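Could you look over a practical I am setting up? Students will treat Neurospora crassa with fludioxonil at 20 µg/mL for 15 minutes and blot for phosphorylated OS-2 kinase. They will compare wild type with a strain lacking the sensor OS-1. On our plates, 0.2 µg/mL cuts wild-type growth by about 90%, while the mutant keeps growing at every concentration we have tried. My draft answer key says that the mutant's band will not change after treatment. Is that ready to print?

Titrate first. Your dose is 20/0.2 = 100 times the wild-type IC90, the concentration inhibiting growth by 90%. Such an excess can partly bypass a sensor, so even a resistant mutant's band may strengthen.

Treat both strains with vehicle and 0.2, 2 and 20 µg/mL, comparing each with its own vehicle control. The mutant will probably stay flat at the lower two doses, but the boundary varies, so use the exact classroom conditions. Give students the lowest dose that clearly activates wild type, and write the key for that dose.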